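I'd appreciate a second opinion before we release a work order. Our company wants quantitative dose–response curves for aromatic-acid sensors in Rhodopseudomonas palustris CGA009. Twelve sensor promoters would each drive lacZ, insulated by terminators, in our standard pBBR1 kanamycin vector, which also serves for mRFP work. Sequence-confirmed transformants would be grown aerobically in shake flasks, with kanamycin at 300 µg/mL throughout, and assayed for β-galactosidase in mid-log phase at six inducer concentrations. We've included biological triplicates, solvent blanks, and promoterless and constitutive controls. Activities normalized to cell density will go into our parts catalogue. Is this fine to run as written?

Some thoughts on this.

What must hold for these curves to be catalogue values? The added dose must reach the sensor, and activity per unit of cell density must reflect expression in cells carrying the construct.

Could background or read-through distort that? The terminators and promoterless control cover both. Could pigments interfere? Aerobic cells make little, so I am not concerned.

Does kanamycin guarantee that the cells carry the plasmid? That is only assumed. R. palustris is naturally fairly tolerant of several antibiotics, which is why your dose is so high. It also grows slowly, and carriers inactivate kanamycin. Cells that lose the plasmid could therefore persist, adding turbidity but no enzyme. Sequencing confirms the construct, but not the fraction carrying it at harvest. Using the vector for mRFP does not settle this either, since a bulk signal can come from a minority. Would the constitutive control notice? It would still look positive. Loss could also vary with promoter strength and induction, reproducibly flattening the curves across triplicates.

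Is the dose itself stable? This strain can consume some aromatic acids aerobically, including 4-hydroxybenzoate. Low doses could be depleted before mid-log, shifting the apparent half-maximal concentration upward. Solvent blanks would miss that. How much it matters depends on your compounds and exposure time.

I can't give a size for either effect, but both are plausible enough to affect quantitative specifications. I would hold the full order for one small pilot with two checks. First, take the constitutive strain and a strong sensor, uninduced and fully induced, through the exact culture schedule. Plate without antibiotic at harvest, then score colonies for the plasmid by PCR. Second, measure each inducer remaining at harvest from its lowest dose.

If nearly all cells retain the plasmid and the doses hold, run as written. Otherwise, move to chromosomal reporters for plasmid loss, or shorten induction for depletion, before cataloguing anything.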